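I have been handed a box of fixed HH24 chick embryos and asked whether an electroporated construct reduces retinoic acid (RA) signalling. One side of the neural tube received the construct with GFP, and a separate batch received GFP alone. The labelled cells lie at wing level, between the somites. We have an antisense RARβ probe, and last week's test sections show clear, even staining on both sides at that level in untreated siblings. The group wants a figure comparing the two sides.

My first question is whether RARβ can report activity in these cells. It falls short in the late chick tailbud, where it stains weakly despite active RA signalling and Crabp2 is the better probe. HH24 is the right age for that trouble, but my cells are in trunk neural tube flanked by somites. RARβ is a useful readout there, and the test sections show a clear baseline at the very level I will score. I will use the probe we have.

1. I will select embryos with one-sided labelling and intact neural tubes, matching the construct and GFP-only batches for stage.
2. I will cut transverse sections through the labelled region, keeping track of left and right.
3. I will hybridise one series for RARβ and immunostain the adjacent series for GFP, since native fluorescence may not survive processing. A few spare sections will get a sense probe to show background.
4. I will develop both batches together and stop before the untreated side saturates, because overdevelopment could hide a partial reduction.
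5. With the slides coded, I will compare the GFP-positive area with the same dorsoventral position on the opposite side, scoring it as weaker, equal or stronger. I will read several sections per embryo but count each embryo once.
6. I will decode the slides and compare batches, then photograph representative sections with identical settings.

If staining is consistently weaker on the construct side while GFP-only embryos stay symmetrical, that supports reduced RA signalling. If both batches are lopsided, I will suspect the electroporation itself. If neither is, I will report no detectable change and note how much of the tube was labelled.

The figure will pair RARβ and GFP images for each batch. Its legend will describe expression of an RA target, because the stain does not give an RA concentration.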